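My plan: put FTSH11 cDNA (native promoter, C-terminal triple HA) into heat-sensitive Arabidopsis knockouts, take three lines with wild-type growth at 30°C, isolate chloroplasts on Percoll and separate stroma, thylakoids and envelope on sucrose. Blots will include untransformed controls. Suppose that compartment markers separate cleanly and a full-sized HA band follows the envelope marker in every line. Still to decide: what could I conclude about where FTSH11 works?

The blot reports the HA epitope, so I first ask whether anything else could produce this band. A cross-reacting envelope protein would also appear in untransformed plants, and a clipped tag would not run at full size. If FTSH11 were absent from the envelope, its signal would follow another marker or be missing altogether.

Could the tag misdirect or disable the protease? Targeting begins with the N-terminal transit peptide, far from the tag, and the fusion restores growth at 30°C in three lines under its native promoter. For the result to mislead me, nearly all the detectable protein would have to be misplaced in every line while an unseen pool did the rescuing. That seems unlikely.

I also wonder what the fractionation could miss. Envelope is a small share of chloroplast protein, so equal protein loading favours its detection over a dilute thylakoid pool. A substantial second pool would, however, make HA less enriched than the envelope marker relative to whole chloroplasts, and here it follows that marker. Percoll removes most mitochondria, so these blots cannot address a pool there, although that does not weaken the envelope assignment.

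With the band absent from untransformed controls, I would conclude that functional FTSH11 resides in the chloroplast envelope, which is very likely where it acts to support growth at 30°C. I would stop short of claiming that it occurs nowhere else, or of assigning the inner versus outer membrane from this separation alone.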